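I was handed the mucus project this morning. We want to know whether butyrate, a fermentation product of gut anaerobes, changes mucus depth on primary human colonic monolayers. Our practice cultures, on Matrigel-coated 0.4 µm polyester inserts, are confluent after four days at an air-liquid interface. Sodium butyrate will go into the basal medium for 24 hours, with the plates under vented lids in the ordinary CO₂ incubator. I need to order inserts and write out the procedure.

I should order the same 0.4 µm polyester inserts and coat them with Matrigel as usual.

The mention of anaerobes made me pause, because this support can fail when the exposed surface is deprived of oxygen. Bare patches open, and adding live bacteria can destroy most of the sheet. For that experiment I would want 8 µm polyester with a thin, anchored, dried collagen I film beneath the Matrigel. But our lids are vented, so the cells face incubator air throughout, and the treatment is a sterile salt solution. This is an aerobic air-liquid interface, which the standard insert handles well. Making films would add labor and could raise baseline IL-8 without solving any problem we have.

My procedure will be as follows.

1. I will coat the inserts with 1% Matrigel for at least 30 minutes at 37 °C.
2. I will seed at our usual density, grow the cells submerged for six days, and confirm confluence.
3. I will remove the apical liquid and feed from below for four days. The medium will contain 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin, titrated to 20 ng/mL Wnt-3a.
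4. I will assign replicate inserts from each donor to butyrate or vehicle for 24 hours. Both groups keep their growth factors, since withdrawal itself thickens mucus and lowers viability.
5. I will let 1 µm beads settle on the mucus and measure their height above the cells. The center tends to be thinner, so every insert needs both central and edge readings. Some beads will probably sink partway in.
6. I will stain for dead cells and image each whole membrane, because a dead-cell fraction cannot count cells that have detached.

Then I can compare treated and vehicle depths within each donor, position by position.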